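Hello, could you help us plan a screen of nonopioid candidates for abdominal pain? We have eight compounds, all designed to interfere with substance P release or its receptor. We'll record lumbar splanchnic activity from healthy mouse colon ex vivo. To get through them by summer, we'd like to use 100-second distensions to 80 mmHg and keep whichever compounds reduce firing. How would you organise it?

Change the distension first, or you risk throwing away active candidates. Your proposed ramp detects no inhibition by aprepitant or cromolyn, although each reduces the overall response by about a third when mouse colon is filled slowly to 120 mmHg.

After two reference ramps to 40 mmHg, treat separate colons with a candidate, vehicle or 10 µM aprepitant as your positive control. With treatment continuing, fill once at 1 mL/h to 120 mmHg, which takes about 6-10 minutes. Pick your hits by comparing areas under the reference-normalised pressure-response curves with vehicle.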